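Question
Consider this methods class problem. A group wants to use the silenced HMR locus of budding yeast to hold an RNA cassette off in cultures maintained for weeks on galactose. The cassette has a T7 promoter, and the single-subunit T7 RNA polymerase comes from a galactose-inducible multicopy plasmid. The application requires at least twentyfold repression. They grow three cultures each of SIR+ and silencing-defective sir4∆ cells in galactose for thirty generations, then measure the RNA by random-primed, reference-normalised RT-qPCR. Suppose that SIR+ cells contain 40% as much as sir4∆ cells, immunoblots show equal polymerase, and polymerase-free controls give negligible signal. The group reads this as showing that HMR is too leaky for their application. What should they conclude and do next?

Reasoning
The measured repression is 2.5-fold. Meeting the requirement would mean reducing the SIR+ signal from 40% to 5% of the unsilenced level, so an artefact would have to account for an eightfold gap.

Several candidates fail against the design. Contaminating DNA or transcription by host polymerases would appear in the polymerase-free controls. Unequal induction is contradicted by the immunoblots. Random priming detects T7 transcripts without requiring a poly(A) tail, and thirty generations would dilute away any RNA left from an initial burst. Loss of Sir4 changes mating-type gene expression and could shift a reference transcript, but an eightfold shift in an ordinary housekeeping RNA is unlikely.

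The main unmeasured assumption is that the SIR+ cells hold this modified locus in a properly silent state. Suppose the insertion weakened silencing, or persistent T7 transcription opened the locus in some cells. The 40% could then represent a mixture of fully open and tightly closed loci. This is credible, although the Sir4 dependence shows that some silencing operates. A simpler account is that an abundant, small polymerase needing no host initiation factors captures its promoter whenever the chromatin briefly opens. The data cannot separate these accounts, but neither rescues the design. Under both, the intended cultures make too much RNA with the intended cassette, polymerase supply and carbon source.

A longer culture is also unlikely to help. Thirty generations gives silencing ample time to settle, and any later decline through loss of polymerase expression would not be useful repression. The test therefore resembles the application closely enough to support a decision.

The group can conclude with good confidence that HMR is too leaky in this configuration, which is a narrower claim than saying that silent chromatin can never block T7 polymerase. They should drop this design without further validation and build a different off switch. A sensible choice is to put the polymerase under tight control that is independent of galactose, so that it is scarce whenever the cassette must be off, and to assess that version with the same assay.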